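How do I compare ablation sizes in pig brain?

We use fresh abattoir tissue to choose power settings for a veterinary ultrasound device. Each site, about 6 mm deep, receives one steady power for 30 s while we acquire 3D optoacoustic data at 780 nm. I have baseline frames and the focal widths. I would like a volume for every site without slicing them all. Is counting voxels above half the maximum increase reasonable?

That count may include warm, intact tissue and omit the coagulated center. In brain at this wavelength, the center can start losing signal mid-exposure, probably because extra scattering blocks its illumination. The useful sign is a rise that gets cut short.

Not every lab finds the same thing, so slice a few sites first. Confirm that coagulation accompanies a downturn in your pig tissue and that untreated spots give flat traces.

If so, calculate (signal − B)/B, with B the 10 s baseline median, and throw out voxels that fall from the start. Average over shells about 0.25–0.5 mm thick in r = √(x² + y² + (z/h)²), measured from the focus. Here z runs along the beam and h is the focal length-to-width ratio.

The central turnover suggests when damage began. Fit the 30 s of heating with A(1 − exp(−t/τ)), then find the farthest shell showing a real but interrupted rise and R² < 0.95. Its two radii, inserted into (4/3)πhr³, give your volume range. Adjust the cutoff using histology, and don't rank settings whose ranges overlap.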